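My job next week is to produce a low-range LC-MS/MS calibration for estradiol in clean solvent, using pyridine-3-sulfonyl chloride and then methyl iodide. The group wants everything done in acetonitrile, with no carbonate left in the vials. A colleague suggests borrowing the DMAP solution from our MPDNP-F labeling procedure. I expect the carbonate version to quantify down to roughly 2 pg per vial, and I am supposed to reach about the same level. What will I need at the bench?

The main thing I need is a different base. My colleague's suggestion is understandable, since DMAP takes the MPDNP-F reaction nearly to completion and gives slightly more signal there than quinuclidine. But that reagent is an aryl fluoride. With pyridine-3-sulfonyl chloride, DMAP alone gives less than half the estradiol signal that carbonate does. Even changing to dansyl chloride would leave me about a third down.

Assuming the same noise, my expected 2 pg limit would become more than 4 pg. Could a labeled internal standard rescue that? It could not, because it only corrects the concentration. Its peak would shrink along with estradiol's, leaving me with reassuring ratios and an unusable bottom calibrator.

Quinuclidine in acetonitrile gives roughly the carbonate signal without the salts. The reason it beats DMAP is unknown, but I do not need a mechanism to choose it. Estradiol standards with this reagent are within its established use.

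I will make up two acetonitrile solutions, one of the sulfonyl chloride at 2 mg/mL and one of quinuclidine at 1 mg/mL. After drying each calibrator, I will add 20 µL of the reagent and then 20 µL of the base. The vials will spend 15 minutes at 60 °C, and then I will evaporate the solvent.

Next comes the permanent charge. Working in the hood, I will add 500 µL of 20% (v/v) methyl iodide in acetonitrile and heat the capped vials at 80 °C for 30 minutes. I will dry them under nitrogen at 40 °C, redissolve each in 40 µL of mobile phase, and inject 10 µL.

These settings may not be the best possible, but they work, and matching the buffer is all I have been asked to do. I am putting quinuclidine on today's order and keeping 2 pg as my target.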